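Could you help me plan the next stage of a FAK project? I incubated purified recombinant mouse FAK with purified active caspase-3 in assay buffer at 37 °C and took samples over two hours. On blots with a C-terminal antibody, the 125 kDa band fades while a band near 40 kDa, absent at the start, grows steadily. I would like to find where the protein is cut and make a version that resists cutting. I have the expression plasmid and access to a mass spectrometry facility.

You can go straight to mapping the site. In stressed cells, this pattern would need an origin test first, because DNA damage can induce FRNK, a separately transcribed protein of about 40 kDa that matches FAK's C-terminus, while FAK is lost by another route. Your reaction contains purified proteins in buffer. Nothing in it can transcribe or translate, so the growing band must come from the FAK you added.

1. Repeat the digest alongside FAK alone, caspase alone, and FAK with caspase pretreated with QVD-OPh. The product should require both FAK and active enzyme. This checks for a contaminating protease.
2. Titrate the caspase and sample early. Choose conditions that leave some FAK intact, since long digests favor secondary cuts.
3. Run a total-protein stain and an N-terminal blot to find the complementary piece. A single cut should give two products whose sizes add up to roughly 125 kDa.
4. Have the facility identify the small product's new N-terminus. They can label free amines before digestion for mass spectrometry, which distinguishes the caspase cut from ends created during sample preparation. Edman sequencing is an alternative.
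5. Locate that end in FAK. Expect it to lie immediately after an aspartate.
6. Change that aspartate to alanine, purify the mutant, and digest it beside wild-type protein at matched concentrations. Loss of the product supports the assignment. If a product of similar size remains, map it too, as a nearby site may be in use.
7. Check that the mutant remains soluble and retains kinase activity, so that resistance is unlikely to reflect misfolding.

You can then report a caspase-3 cleavage site in vitro. Whether cells use that site is a question for a later experiment.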